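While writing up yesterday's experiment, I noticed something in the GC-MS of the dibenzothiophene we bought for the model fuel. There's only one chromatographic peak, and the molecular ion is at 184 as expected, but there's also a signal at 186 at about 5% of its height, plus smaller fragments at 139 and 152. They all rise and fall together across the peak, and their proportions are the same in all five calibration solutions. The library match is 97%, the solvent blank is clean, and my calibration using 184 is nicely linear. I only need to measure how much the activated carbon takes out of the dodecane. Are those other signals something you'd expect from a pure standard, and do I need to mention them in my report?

Those signals are just what pure dibenzothiophene should give. The one at 186 is the molecular ion's isotope peak, mostly from sulfur-34, and about 5% is right for one sulfur atom. The fragments at 152 and 139 come from loss of S and CHS in the ion source. Their tracking together in constant proportions supports a single compound.

You don't need to discuss them in the report. A line in the methods is enough, such as "Dibenzothiophene was identified by library match (97%) and quantified using the molecular ion at m/z 184." Carry on with your existing calibration to calculate how much the carbon removes.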